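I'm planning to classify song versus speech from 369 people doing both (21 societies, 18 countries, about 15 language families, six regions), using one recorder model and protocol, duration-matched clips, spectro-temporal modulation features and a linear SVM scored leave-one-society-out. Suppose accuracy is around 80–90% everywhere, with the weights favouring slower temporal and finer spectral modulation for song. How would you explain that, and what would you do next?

Those weights fit how the two sounds are produced. Singers lengthen syllables, which slows temporal modulation, and hold steadier pitches, which keeps harmonics sharply resolved and strengthens fine spectral modulation. Speech moves faster through syllables and pitches. Having the same people do both with the same equipment largely removes voice and recorder differences as cues.

I did consider whether a held-out society might benefit from relatives in training that share its country, language family or region. To explain your result, however, that resemblance would have to distinguish song from speech and prop up nearly every fold. With 21 societies spread over 18 countries and about 15 families, many have no close counterpart in training, yet they also score 80–90%. Shared background acoustics would affect both classes. Any inflation is probably a few points at most, against a margin of 30–40 over chance.

I would read this as a real acoustic distinction between song and speech that generalises across the sampled cultures. Next, hold out whole families and regions, where I expect little loss. Then test how much syllable rate and pitch stability explain, and whether unfamiliar listeners' judgements track classifier scores and shift when you filter those modulations. That would show whether people use the same cues.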